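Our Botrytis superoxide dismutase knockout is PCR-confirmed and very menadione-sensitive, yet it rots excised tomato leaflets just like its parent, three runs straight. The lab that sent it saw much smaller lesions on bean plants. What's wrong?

Probably nothing is wrong. The PCR and menadione sensitivity support a real knockout, and excised tomato can largely hide defects that Botrytis antioxidant mutants show on attached bean, Nicotiana benthamiana or Arabidopsis. Both results can be right.

Whether detachment or host matters more is unsettled, so I'd consider both, then technique:

- Excised leaflets may lose defences as they senesce. Try leaves still attached to four- or five-week-old plants.
- Bean may impose more oxidative stress. Test primary leaves of plants about two weeks old, ideally the sender's cultivar.
- Heavy inoculum, rich broth or wounding may mask the defect. Compare 10,000 and 100,000 spores per ml in 5 µl drops of quarter-strength potato dextrose broth on unwounded leaves. Use ungerminated spores, since germlings tolerate oxidants better.
- Late scoring may hide a delay, so measure at 24, 48 and 72 hours.

Test bean and tomato together, each attached and excised, pairing mutant and parent on about ten leaves per treatment over three runs. Get the sender's exact protocol and use it for the intact beans. Record lesion size and the fraction of drops forming lesions, and test for a strain × host interaction.

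If those beans show no difference either, check that your parent is the very strain they transformed, since a weaker stock would close the gap. If the defect appears, check unstressed growth and include a complemented strain before attributing it to the gene. To implicate host oxidants, test whether Arabidopsis with impaired RBOHD activation, which weakens its oxidative burst, helps the mutant proportionally more than the parent.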